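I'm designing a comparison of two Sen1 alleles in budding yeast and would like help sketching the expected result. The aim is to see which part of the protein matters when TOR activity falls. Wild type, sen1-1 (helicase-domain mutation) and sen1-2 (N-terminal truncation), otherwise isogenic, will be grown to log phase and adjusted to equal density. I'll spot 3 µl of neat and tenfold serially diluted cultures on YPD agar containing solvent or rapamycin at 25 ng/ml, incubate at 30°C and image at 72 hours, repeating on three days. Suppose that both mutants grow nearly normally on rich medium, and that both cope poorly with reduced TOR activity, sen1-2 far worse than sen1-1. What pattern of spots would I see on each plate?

A log-phase cell spends only minutes in dilution and transfer, too little to leave its growing state in any lasting way. Once the spot dries, it either resumes dividing roughly every 90 minutes or takes up rapamycin, which binds Fpr1 and inhibits TORC1. Ribosome production falls within minutes and the cell lingers in G1. The small inoculum scarcely depletes the drug, so colony size at 72 hours reflects sustained growth under reduced TOR activity.

One concern is that sen1-1 is temperature sensitive, so a cell at 30°C may already have somewhat impaired helicase function. This would confuse the comparison if it substantially slowed growth without drug, but nearly normal growth is part of the supposition, and the solvent plate checks it directly.

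Another is that 25 ng/ml is a substantial dose. If it stopped wild type completely, the ranking would be hidden. Common wild-type backgrounds generally grow slowly at around this concentration, however, and three days allows that growth to show. Crowded cells in the neat spot can form a film after only a few divisions, so the diluted spots are more informative.

On the solvent plate, all three strains should therefore look much alike, with confluent first spots thinning to separate colonies at about the same dilution, and perhaps slightly smaller mutant colonies. On rapamycin, wild type should grow more slowly but extend furthest along the series. The sen1-1 row should be weaker, fading roughly one or two dilutions earlier, while sen1-2 should show little beyond the neat or first diluted spot. The exact endpoints are illustrative, but the expected order is wild type, then sen1-1, then sen1-2. This would suggest that the N-terminal region is particularly important when TOR activity falls, with the helicase domain also contributing, although the alleles need not disable their respective regions equally.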